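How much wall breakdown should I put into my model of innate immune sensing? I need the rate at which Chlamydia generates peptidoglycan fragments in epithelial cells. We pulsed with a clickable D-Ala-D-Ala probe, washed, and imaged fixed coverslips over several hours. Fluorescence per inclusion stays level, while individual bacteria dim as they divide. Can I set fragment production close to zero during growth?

A level trace arises whenever label enters the wall as fast as it leaves. Washing can leave free or precursor-bound probe behind, so a rapidly replaced wall can hold steady total fluorescence while division dims each bacterium. Your breakdown rate could be too low by roughly an order of magnitude. Neither growth correction nor excess unlabeled D-Ala-D-Ala reliably fixes that.

Before modeling, verify that 125 µM MP265 prevents labeling when added with probe. Then run parallel chases with MP265, vehicle and excess dipeptide, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Also release some wells into probe-free medium after an hour of inhibition, and fix them 30 and 60 minutes later. Returning fluorescence reveals a reservoir.

Fit background-subtracted totals per inclusion from the blocked chase to L(t) = A·exp(−kt) + C. Exclude lysis with a counterstain and viability assay, and repeat with 75 µM A22, which is more toxic.

Use k as a provisional input. It describes label loss during synthesis arrest and cannot tell you how many fragments reach host sensors.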